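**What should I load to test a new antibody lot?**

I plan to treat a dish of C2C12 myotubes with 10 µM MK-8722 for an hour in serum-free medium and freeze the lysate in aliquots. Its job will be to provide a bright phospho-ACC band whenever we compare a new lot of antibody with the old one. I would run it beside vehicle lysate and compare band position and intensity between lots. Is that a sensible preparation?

Yes, use 10 µM as planned.

The dose causes trouble when someone wants to attribute a cellular response to direct AMPK activation. In serum-free C2C12 cells, an hour at 10 µM reduces respiration and mitochondrial ATP production, so the response could partly come from energy stress. That kind of experiment calls for a titration, with about 1 µM as the first choice.

Your lysate only has to contain plenty of phosphorylated ACC. The antibody recognises the same site however AMPK was switched on, so impaired mitochondria take nothing away from your comparison.

1. Treat one dish with 10 µM MK-8722 and another with the same amount of DMSO, both for an hour in serum-free medium.
2. Put the dishes on ice, rinse quickly with cold PBS, and lyse in cold buffer containing protease and phosphatase inhibitors. Slow harvesting can activate AMPK in the vehicle dish and reduce the contrast.
3. Clear the lysates, measure protein, and bring both to the same concentration in sample buffer.
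4. Denature them and freeze single-use aliquots at −80 °C. Write the dose, the time and "antibody control" on the box.
5. For each comparison, load duplicate vehicle and treated pairs on one gel. ACC is a large protein, so use a low-percentage or gradient gel and a suitable transfer.
6. Cut the membrane between the pairs. Probe one half with each antibody lot at the same dilution, and image them together without saturating the bands.

If the new lot gives a band of the right size, with contrast and background similar to the old lot, put it into use. If neither lot gives a band, check the transfer and try a fresh aliquot. If only the new lot performs poorly, adjust its dilution or ask for a replacement.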